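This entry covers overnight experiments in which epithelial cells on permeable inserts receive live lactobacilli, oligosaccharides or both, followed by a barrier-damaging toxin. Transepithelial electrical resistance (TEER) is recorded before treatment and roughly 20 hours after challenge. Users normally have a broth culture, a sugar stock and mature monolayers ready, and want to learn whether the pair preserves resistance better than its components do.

1. Titrate around 10⁵ cfu/mL under challenge, covering 10³ to 10⁸ tenfold, with and without oligosaccharides. Customary inocula above 10⁷ can erase synergy while leaving toxin-free TEER normal.
2. Use washed bacteria, because MRS broth is itself protective. Run 20% MRS separately as the reference.
3. Set toxin to leave about 20% of baseline TEER and oligosaccharides to give under 10% protection, so joint effects have room to show.
4. Add treatments directly onto cells two hours before toxin, since protection depends on proximity.
5. Compute R = final/baseline TEER, then protection = 100 × (R_test − R_toxin)/(R_reference − R_toxin), using challenged wells throughout.
6. Select the dose where the pair most exceeds its components' sum. Extend any edge peak and repeat, because the starting value has limited support.
7. Log counts, viability and pH, but keep acidic wells, since protective cultures can approach pH 5.
8. Exclude simpler explanations with pH-matched lactic acid, killed bacteria plus oligosaccharides, and live bacteria plus lactose.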